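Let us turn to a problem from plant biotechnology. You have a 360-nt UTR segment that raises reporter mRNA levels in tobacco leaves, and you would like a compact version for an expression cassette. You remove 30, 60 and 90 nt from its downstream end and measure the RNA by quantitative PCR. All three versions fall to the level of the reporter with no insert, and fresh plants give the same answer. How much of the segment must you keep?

You cannot tell yet. Imagine that the last third folds into a hairpin that contributes nothing. Each of your cuts leaves a piece of it behind, and that piece may pair with the working core and spoil it. All three constructs could share this defect, and repeating them repeats the defect. Take away the entire hairpin and activity may return.

So begin by predicting or probing the fold, and design cuts that remove complete domains. Simply landing outside a stem is no guarantee. Next, spread endpoints along the segment, well past your failures, with several 5–10 nt apart just beyond each domain's inner edge. If you cannot trust the structure, start with a cut every 20–25 nt.

Score each construct as (construct − no insert)/(full length − no insert), and let the scatter of your controls set the cutoff. Success tells you that the missing sequence is dispensable in that context. Failure is ambiguous.

Now, this is the part to write down. Your provisional boundary comes from the shortest reproducibly active construct, even when longer ones are dead. Ideally its neighbors work too. You stop only when deeper cuts, including loss of the next whole domain, remain inactive.

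Map the other end likewise and combine the trims, since the ends might substitute for each other. Check that the mechanism is unchanged. If the segment blocks a decay pathway, inhibiting that pathway should raise the unprotected reporter and leave the protected one alone. Only now should you mutate the core. Compare internal deletions with equal-length scrambles and with length added back at either end, where rescue suggests a need for length or spacing. Finally, try both core and parent at another position, because your cassette may need the flanks.

Evidence for such recovery is thin, and misfolding is an untested explanation. Your deeper cuts are the check. If none recovers, keep the conventional boundary.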